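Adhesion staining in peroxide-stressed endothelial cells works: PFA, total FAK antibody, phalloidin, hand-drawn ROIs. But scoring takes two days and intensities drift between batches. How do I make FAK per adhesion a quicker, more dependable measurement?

Add a paxillin co-stain, use it to segment adhesions automatically, and measure FAK inside those masks relative to a control from the same batch. An independent marker matters because outlining on FAK itself misses the adhesions that have lost it. Use a different host species and a far-red secondary, or vinculin if you mainly care about mature adhesions.

- Build one Fiji macro or CellProfiler pipeline. On the paxillin channel, subtract background (rolling ball radius about 2 to 3 µm), apply one thresholding rule throughout, and keep objects of roughly 0.25 to 10 µm². Use phalloidin and DAPI to assign them to cells.
- Measure FAK on the unenhanced image, subtracting a thin ring around each adhesion to remove cytoplasmic signal. Report mean intensity alongside adhesion area and number, since integrated intensity also changes with size.
- Standardise staining with 4% methanol-free PFA for 10 minutes at 37 °C, 0.1% Triton for 5 minutes, and aliquots from single antibody lots. Glass-bottom multiwell plates let every condition share one master mix.
- Keep illumination and exposure fixed, avoid saturation, and apply flat-field correction. Choose fields and focus without viewing FAK.
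- Dilute peroxide fresh and keep cell density, medium and volume constant. Cells and pyruvate both consume it, so some drift may be real dose variation.
- Check your FAK antibody's epitope. C-terminal antibodies also see FRNK, a separately transcribed C-terminal form that sits in adhesions and can mask FAK loss. DNA damage induces it in some cell types, though peroxide may not in yours. For treatments lasting hours, blot once with that antibody, and if a band appears near 40 kDa, stain with a kinase-region antibody, which cannot see FRNK.

Include untreated wells on every plate and divide by their median. About 30 to 50 cells per condition across at least three independent experiments is a sensible start, with the experiment as your n. FAK over paxillin is a useful secondary readout, but peroxide can move paxillin too.

To locate the drift, image a fluorescent reference slide each session. If it stays steady while your controls move, look at staining or culture.

Before switching, hand-score ten of the new images, including stressed cells, and compare them with the automated masks. If thresholding struggles, train an ilastik classifier on both conditions. Scoring should then take about an hour.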